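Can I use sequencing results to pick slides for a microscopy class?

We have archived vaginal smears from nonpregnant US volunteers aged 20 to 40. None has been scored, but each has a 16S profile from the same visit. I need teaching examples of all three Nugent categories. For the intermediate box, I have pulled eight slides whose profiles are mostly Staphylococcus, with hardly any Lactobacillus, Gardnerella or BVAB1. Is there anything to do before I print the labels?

Labeling those slides intermediate would probably put several in the wrong box. Four points for missing lactobacilli and none for cocci suggests 4–6, but communities dominated by Staphylococcus or Enterococcus most often score 0–3.

The reason is untested. Reads are proportions, whereas a microscopist counts cells, and just one to four Lactobacillus-like rods per field give a total of 2 when other scored forms are absent.

First confirm what you have. Match your taxon names to VALENCIA's reference centroids and calculate θ = Σpq / (Σp² + Σq² − Σpq), where p and q are the sample and centroid proportions. Take the highest value, inspecting weak matches and near ties. Pencil in 0–3 for anything assigned to IV-C4, the Staphylococcus subtype.

Then have someone score the slides without seeing the profiles, and label from those readings. The subtype is rare, so evidence is limited and some slides may score higher. Keep any low scorers to show your class that a low score does not establish Lactobacillus dominance.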